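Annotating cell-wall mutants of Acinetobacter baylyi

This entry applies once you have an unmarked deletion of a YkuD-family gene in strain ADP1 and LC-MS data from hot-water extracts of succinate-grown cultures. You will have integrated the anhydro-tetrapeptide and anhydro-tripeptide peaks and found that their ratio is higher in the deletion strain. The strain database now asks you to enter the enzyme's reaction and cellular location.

1. Enter "unresolved" initially. The ratio rises when cytoplasmic L,D-carboxypeptidase is missing, but also when a wall lacking L,D-transpeptidase activity supplies fewer tripeptides to turnover.

2. Integrate UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide in both strains. This is the quickest discriminator, because failed trimming lets Mpl build abundant tetrapeptide precursor while the pentapeptide declines. Expect essentially none after transpeptidase loss.

3. Run muramidase digests of sacculi, because they show the fragments' source. A transpeptidase mutant loses 3-3 links, tripeptides and glycine-exchanged stems. A carboxypeptidase mutant keeps its 3-3 links, although total cross-linking (dimers + 2 × trimers + 3 × tetramers, in molar percent) may drop.

4. Remove ampG from both strains and compare pellets and supernatants. A cytoplasmic enzyme cannot trim fragments that never enter, so a surviving anhydro-tetrapeptide difference suggests action before import.

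5. Confirm independently, because these patterns have a narrow evidence base and redundant enzymes can blur them. Check signal-peptide prediction and an intact, functional fluorescent fusion. Assay purified protein beside a known carboxypeptidase, looking for trimming of disaccharide-tetrapeptide with pentapeptide left untouched.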